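Dear colleague,

Whenever the portion we observe changes, we risk announcing that the whole has changed.

Think of blood dried on a separating strip. The plasma looks uniform, but the band beside the red cells gives up more protein, and nobody knows why. Cut closer on a second strip, and the donor's levels seem to have risen.

Or think of measuring a replication origin by the new DNA at one nearby site. The signal forms a peak, so deleting the intervening DNA moves your site uphill. The origin seems to gain strength when you have mainly changed your vantage point.

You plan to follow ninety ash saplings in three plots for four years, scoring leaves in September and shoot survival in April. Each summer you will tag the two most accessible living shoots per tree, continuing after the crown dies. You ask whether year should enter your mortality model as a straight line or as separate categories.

Either model assumes that your shoots stay comparable, and would otherwise fit their turnover as a trend. As crowns die, your tags will slide toward collar sprouts, much as the cut and the measuring site slid. You could fit a convincing, false recovery.

This is because very vigorous shoots with more than 20 leaves can suffer far less necrosis and mortality, an unexplained observation resting on few shoots. Keep your tags on ordinary branches, replace dead saplings with symptomatic ones, and record origin and leaf count. Analyse the vigorous class separately. Then fit years as categories to the ordinary shoots, simplifying only if their trend looks straight.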